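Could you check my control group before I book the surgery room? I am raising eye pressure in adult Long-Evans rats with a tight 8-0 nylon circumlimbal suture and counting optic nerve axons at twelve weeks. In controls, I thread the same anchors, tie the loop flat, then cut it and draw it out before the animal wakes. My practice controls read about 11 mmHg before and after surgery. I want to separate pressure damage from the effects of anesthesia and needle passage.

Your control suits that question, so go ahead. A flat loop causes trouble when it stays on the eye for weeks, because it appears to tighten and can make a control hypertensive despite normal early readings. Yours comes out during the operation, which leaves nothing to tighten. You have no reason to change how you tie it.

Assign the rats to groups at random, and match the number of anchors, the time under anesthesia and the aftercare. Take a reading two minutes after tying, when the tight sutures should produce a spike of roughly 45 mmHg. As you withdraw each control thread, check that the whole length has come away.

Then measure both groups weekly, awake and at the same hour, so that you document the pressure exposure and handle all the animals equally. Fix your inclusion criteria before starting, and have the axons counted by someone masked to group. Compare the groups as planned, stating in your methods that the controls account for the operation and carried no thread afterward.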